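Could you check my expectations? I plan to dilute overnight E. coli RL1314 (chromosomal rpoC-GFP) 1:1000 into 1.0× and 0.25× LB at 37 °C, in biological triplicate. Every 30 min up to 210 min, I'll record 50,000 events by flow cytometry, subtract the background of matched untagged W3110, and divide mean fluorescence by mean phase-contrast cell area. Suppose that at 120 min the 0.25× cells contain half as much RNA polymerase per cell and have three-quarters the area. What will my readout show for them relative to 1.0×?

The cytometer counts GFP whether or not it is still attached to RpoC, so I wonder about cleaved tag. To distort your ratio, though, free GFP would have to be a sizeable share of the signal, and that share would have to differ between media. RpoC is stable once assembled, both cultures carry the same fusion, and growth keeps diluting any fragments inherited from the overnight. A small, similar fraction in both cancels, so I'd take fluorescence as tracking polymerase. That gives 0.5 divided by 0.75, and your 0.25× cells should read about 0.67 of the 1.0× value at 120 min, or a third less fluorescence per unit area.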